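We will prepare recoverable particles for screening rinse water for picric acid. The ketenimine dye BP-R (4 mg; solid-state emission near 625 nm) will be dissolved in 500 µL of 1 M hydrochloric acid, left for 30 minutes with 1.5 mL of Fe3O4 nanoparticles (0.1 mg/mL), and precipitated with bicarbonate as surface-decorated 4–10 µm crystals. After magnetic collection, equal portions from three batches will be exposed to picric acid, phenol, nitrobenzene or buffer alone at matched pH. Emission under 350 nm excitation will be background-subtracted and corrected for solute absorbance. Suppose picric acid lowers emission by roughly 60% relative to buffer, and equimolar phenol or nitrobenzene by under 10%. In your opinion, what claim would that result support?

The result would support the claim that these magnetically collectable particles give a fluorescence turn-off response to picric acid, and are selective for it over phenol and nitrobenzene at the concentration and pH tested.

The difference is large, with roughly 60% of the emission lost against under 10%, a margin of at least sixfold. Matching the pH rules out simple acidification, correcting for solute absorbance addresses picrate's absorption of the 350 nm light, and using three batches tests whether the preparation is reproducible.

Magnetite is black, so it is reasonable to ask whether it absorbs light or quenches the dye enough to spoil the measurement. The recipe contains only 0.15 mg of it against 4 mg of dye, under 4% by mass and roughly 1% by volume. Contact quenching acts over nanometres, whereas most of the dye lies deep within crystals several micrometres across. The oxide may lower the brightness somewhat, but equal portions carry the same loading into every treatment, including buffer, so that loss cancels in the ratio. It cannot explain an extra drop seen only with picric acid.

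A suitable statement would be: "Magnetite-decorated BP-R microcrystals can be collected magnetically and show an approximately 60% decrease in emission with picric acid, compared with less than 10% for equimolar phenol or nitrobenzene at matched pH." With the concentration and batch variation reported alongside, that is a sound proof of concept for rinse-water screening.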